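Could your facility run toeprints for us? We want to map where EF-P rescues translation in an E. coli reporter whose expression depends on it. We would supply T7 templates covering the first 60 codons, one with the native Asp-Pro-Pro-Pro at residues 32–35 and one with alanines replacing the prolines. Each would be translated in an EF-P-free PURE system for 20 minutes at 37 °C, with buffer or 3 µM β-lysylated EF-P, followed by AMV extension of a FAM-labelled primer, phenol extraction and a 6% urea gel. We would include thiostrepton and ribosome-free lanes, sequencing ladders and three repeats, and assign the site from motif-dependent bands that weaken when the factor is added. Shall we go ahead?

A toeprint band marks where reverse transcriptase stopped, which could reflect a ribosome, folded RNA or a broken transcript. Structure and pre-existing breaks should also appear without ribosomes, while thiostrepton should suppress bands that require elongation. Replacing the prolines could alter RNA folding, but that alone would not produce a band that both needs translation and weakens with EF-P.

Next I wonder whether a real pause could be invisible. A brief one might clear within 20 minutes, but Asp-Pro-Pro-Pro is a strong stalling context, and continuing initiation should keep supplying ribosomes. The system lacks EF-P to begin with, and 3 µM of the modified factor is roughly comparable to the usual ribosome concentration, so I would expect a visible contrast. Phenol extraction removes protein that could disturb migration, and a 6% gel with ladders should resolve the expected stop, roughly 16 nucleotides downstream of the first P-site base.

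Other ribosomes on the same message could complicate things. Those queued behind the stall should contribute little, because the enzyme approaches from the 3′ side and meets the leading one first. Ribosomes lingering at the template's end could obstruct priming and make the stall band fade, but that would dim the full-length product and start-codon toeprint too, and the alanine template would show it. The motif lies about 75 nucleotides before the end of the coding segment, leaving room for both its toeprint and a primer.

If EF-P did not act at this motif, I would expect no proline-specific band, or one unchanged by the factor. A general effect on translation should appear with both templates. Those outcomes are distinguishable from local rescue.

I would go ahead as planned. I am fairly confident that the existing controls make a false assignment unlikely within these 60 codons.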